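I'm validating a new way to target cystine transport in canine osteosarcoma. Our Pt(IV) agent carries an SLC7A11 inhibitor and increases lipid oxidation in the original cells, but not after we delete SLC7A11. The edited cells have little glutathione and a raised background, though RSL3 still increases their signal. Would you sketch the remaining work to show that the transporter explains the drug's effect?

Your deletion also cuts cystine supply, which may stall the reduction that unloads the agent. That would flatten the response even with a raised background and spare assay range.

Start with equimolar cisplatin in both lines, as it needs no reduction. Then settle the question with time courses of cellular platinum and LC-MS of intact agent versus free inhibitor. Credit the transporter only if uptake and release match.

Low glutathione proves nothing about activation, which can rely on protein cysteines. Results vary between laboratories, so test whether buthionine sulfoximine alters uptake or release in unedited cells.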